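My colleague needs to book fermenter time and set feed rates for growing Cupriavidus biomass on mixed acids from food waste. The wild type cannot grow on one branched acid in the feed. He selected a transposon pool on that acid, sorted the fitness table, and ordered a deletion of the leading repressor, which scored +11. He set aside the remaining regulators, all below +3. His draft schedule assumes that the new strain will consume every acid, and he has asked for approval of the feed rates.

The feed rates cannot be approved yet, because they depend on a growth rate that nobody has measured. A score of +11 against a stalled pool is compatible with barely growing at all. The branched acid could accumulate if another repressor still restricts part of its pathway, and a library of single insertions cannot show the benefit of removing both.

The most important change is to the strain order. Recover every regulator with fitness above 1 and t above 4. Screen the pool on related acids and an ordinary control substrate, and look for a candidate that becomes strong only on the related acids. Prefer one beside negatively scoring catabolic genes that complement the leader's targets. Build that in-frame deletion, the leader's deletion, and the double in the same round, even though the partner alone may show no growth.

Run replicated curves against the wild type on each acid separately, since one feed component can induce enzymes for another. Watch for worsened growth on neighboring acids. Then measure each acid's depletion in the real feed, and calculate feed rates from those measurements.

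Pairing has only narrow experimental support and needs an existing pathway. Use a single deletion if it performs equally well.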